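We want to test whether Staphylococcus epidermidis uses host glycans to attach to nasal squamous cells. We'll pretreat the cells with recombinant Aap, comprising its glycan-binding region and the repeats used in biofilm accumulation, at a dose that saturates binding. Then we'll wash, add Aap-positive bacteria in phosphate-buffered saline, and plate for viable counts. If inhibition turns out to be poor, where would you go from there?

Best answer: I wouldn't blame underdosing, given that you'll be at saturation. Look instead at the construct, which combines a part that grips the host with a part that pairs with its own kind. Such a molecule can behave like double-sided tape, covering a surface while leaving it sticky. Recombinant Aap could sit on the glycans and join up with bacterial Aap, so you would undervalue the glycans. Plating would obscure this further, because a whole clump can give one colony.

Aap's repeats pair in the presence of zinc, but don't count on plain saline to protect you. The S. aureus adhesin FnBPB, used as its own blocker, can give clumps and unchanged adherence with no zinc added. Bridging is unconfirmed there, and needs checking in your system.

Move to a different protein that occupies the same glycans, such as an unrelated lectin that competes with Aap and doesn't bind your bacteria. Run equimolar lectin, Aap and nonbinding control beside buffer on portions of each donor's sample. Replace plating with blinded microscopy, scoring numbers and the clumped fraction on at least ten cells per condition from three or more donors. If Aap brings new clumps, test whether immobilised Aap captures your strain while letting an Aap-negative mutant wash away.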